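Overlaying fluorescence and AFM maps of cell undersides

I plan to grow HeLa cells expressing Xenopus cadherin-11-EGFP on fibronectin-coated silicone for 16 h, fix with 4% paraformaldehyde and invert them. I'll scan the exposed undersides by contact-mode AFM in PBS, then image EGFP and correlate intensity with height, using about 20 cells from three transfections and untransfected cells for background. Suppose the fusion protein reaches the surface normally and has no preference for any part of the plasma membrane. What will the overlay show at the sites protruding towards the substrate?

The two maps respond to different things. AFM reports the height of the exposed surface, while EGFP intensity reports the number of fluorophores within the optical detection volume. For a protein at uniform surface density, brightness therefore follows membrane area per pixel. Raising a patch of membrane by a hundred nanometres or so barely changes its brightness in widefield or confocal imaging, because the depth of focus is several times larger.

Protruding sites could nevertheless look bright if they contained extra membrane, which would mimic recruitment. The size of that effect depends on their shape. Substrate contacts are generally broad, low plaques. As a rough estimate, a smooth ridge 1 μm wide and 100 nm high has slopes of about 0.2 and only a few percent more area than flat membrane. Even vertical sides would add only about 20%. Doubling the signal would require deep folds, tubules or stacked membrane, which can occur at ruffles and filopodia but are not typical of adhesion plaques.

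Fluorescence from elsewhere in the cell is the other possible contributor. The opposite membrane and fusion protein in the Golgi or vesicles can add signal that untransfected cells will not correct for. This mostly produces a broad background, a perinuclear glow and scattered puncta, with no reason to match individual contacts. It could create a misleading whole-cell correlation with height, so each protrusion is best compared with its immediate surroundings after the overall cell curvature has been removed.

The overlay should therefore show essentially the same EGFP intensity at protruding sites as in neighbouring membrane, with a local ratio near one and little correlation with local height. Occasional folds or cell edges may be brighter. Strong, consistent patches matching the contacts would not be expected from a protein with no preference, and a co-expressed membrane marker could confirm that any such patches reflect enrichment.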